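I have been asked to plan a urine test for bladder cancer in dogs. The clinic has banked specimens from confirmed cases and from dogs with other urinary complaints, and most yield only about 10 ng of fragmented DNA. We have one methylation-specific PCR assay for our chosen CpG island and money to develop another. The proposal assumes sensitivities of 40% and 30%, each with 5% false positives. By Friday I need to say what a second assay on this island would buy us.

My first instinct is that the weaker assay will just find dogs we already catch, since methylation usually covers the island. But that assumes both assays see the same molecules. Fragmentation separates regions, recovery may differ between them, and bisulfite turns the strands into distinct templates. With few tumor copies, one target can reach the tube while the other does not. Nesting cannot rescue an absent template.

I should therefore begin with independence. For assays detecting a and b of N cases, the number positive by either is U = a + b − ab/N. Per 100 affected dogs, that is 40 + 30 − 12 = 58.

Next I discount a little, since a heavily shedding tumor favors both assays. The forecast is M + k(U − M), where M is the better single count and k starts near 0.7. That gives about 53 dogs, well above 40.

Controls need the same treatment. Independence gives 9.75 false positives per 100, and the discount leaves about 8. I am proposing roughly 13 points of sensitivity at a cost of 3 points of specificity.

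I will keep both amplicons short, in different parts of the island and on opposite strands if practical. Every specimen gets both assays. Either one amplifying makes the island positive, I keep the stronger methylation signal, and the island counts once in any panel score.

The 0.7 has thin support, all from human prostate cancer, and our pair could be anywhere from largely redundant to independent. I need a pilot on the banked urine, because cell line DNA will not mimic its fragmentation. From the observed combined count C, I will calculate k = (C − M)/(U − M) and bootstrap dogs for an interval. The second assay stays if its extra cancers justify its extra false alarms, after which I will recheck the panel threshold against our target specificity.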